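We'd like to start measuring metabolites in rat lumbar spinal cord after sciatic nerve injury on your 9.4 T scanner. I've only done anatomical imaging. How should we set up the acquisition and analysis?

I'd start with single-voxel PRESS and a surface coil, piloting on a few healthy rats to check repeatability.

- Position the rat supine over the coil, under 1.5 to 2% isoflurane at 37 °C, with respiratory gating.
- Place a roughly 2 × 2 × 4 mm voxel over segments L4 to L6, which lie near vertebrae T13 to L1.
- Shim locally, aiming below 25 Hz water linewidth.
- Use TE 15 ms, TR 3 s, 512 averages, VAPOR and outer volume suppression. Save individual transients and an unsuppressed water reference.
- Align transients, then fit up to 4.2 ppm in LCModel with a sequence-matched basis including macromolecules and glycine, which is abundant in cord and overlaps myo-inositol. A rise in their shared 3.56 ppm peak could be either compound, so confirm any suspected gliosis with staining.

Include baseline scans and shams. A hemicord voxel better isolates ipsilateral changes, but halving the volume quadruples the averages needed.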